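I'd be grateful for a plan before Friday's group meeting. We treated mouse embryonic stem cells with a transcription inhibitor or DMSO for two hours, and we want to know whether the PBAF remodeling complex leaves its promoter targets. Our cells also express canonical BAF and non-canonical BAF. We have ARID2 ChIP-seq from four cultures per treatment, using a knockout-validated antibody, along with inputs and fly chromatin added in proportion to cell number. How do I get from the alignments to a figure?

Most people would begin by comparing normalized ChIP signal at the target promoters between drug and vehicle, and here that is the right thing to do.

Such a comparison misleads when the profiled protein also reaches chromatin with other partners. MPP8, for instance, can rise on TRIM28-bound repeats while HUSH is lost, which is why HUSH work needs TASOR. You would face similar ambiguity with BRG1, which serves all three of your remodelers. But you immunoprecipitated ARID2, which is specific to PBAF, under both treatments. There is no need to divide the sites by occupancy of the other BAF complexes.

1. Review duplication, enrichment over input and agreement among the four cultures. Remove blacklisted regions before counting anything.

2. Call peaks for each treatment and take the union of the reproducible ones. Define promoter targets with a fixed window around annotated transcription start sites.

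3. Derive scaling factors from the fly reads, checking the fly-to-mouse ratio in each input. Blocking transcription could shift binding nearly everywhere, and ordinary depth normalization would mask that.

4. Count mouse fragments per peak and fit a count-based model with those factors. Include preparation batch if the cultures were processed on different days. Extract log2(inhibitor/DMSO) and control the false discovery rate.

5. Blot for ARID2 in both treatments, so that you can tell whether weaker binding accompanies a smaller protein pool.

6. Draw paired heatmaps with identical row order and color scale. Put an average promoter profile above them and the distribution of fold changes beside them, showing the variation among cultures.

If ARID2 signal goes down consistently, title the figure as a reduction in PBAF promoter occupancy after transcription inhibition. If it holds steady, report that no loss was detected at two hours and give the confidence interval.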